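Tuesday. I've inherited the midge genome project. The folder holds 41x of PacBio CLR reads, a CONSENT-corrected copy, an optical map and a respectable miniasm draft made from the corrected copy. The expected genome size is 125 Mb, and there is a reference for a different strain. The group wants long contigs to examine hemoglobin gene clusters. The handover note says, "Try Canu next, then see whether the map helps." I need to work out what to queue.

The choice that matters most is which file Canu gets, and it should be the raw one. Reusing the corrected copy would save time, but with Canu's correction bypassed I could end up with a tenth to a thirtieth of the NGA50 and only about two-thirds of the genome. That would be useless for gene clusters. The existing draft only tells me that those reads suit miniasm. Perhaps leftover errors trip Canu's stricter filters, but that is unproven, so I won't count on relaxing them. If a shortcut run turns up in pieces, I'll redo it from raw reads first.

I shouldn't assume correction helped miniasm, either, since it sometimes shortens contigs there. My second job is therefore miniasm on raw reads, followed by polishing to remove the errors it carries over.

Could I rehearse on something tiny or simulated? No, a tiny genome may look fine either way, and simulation can make Canu seem the winner when it isn't. I'll compare the finished pipelines on the actual midge reads. For each I want NGA50, misassemblies, base accuracy, total length and summed length of contigs above 50 kb. The last two should land near 125 Mb. The warning rests on little real data, so these numbers get the final say.

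Then I can apply the map to the corrected-read draft. I'll digest its contigs in silico and place them on the map, weak placements included, since single reads have too few cut sites. Next I'll number the map fragments in order, chromosome by chromosome. Each read takes the fragment numbers its best contig alignment spans, or none if that contig is unplaced. I'll close up unused numbers within chromosomes and run Kermit to drop overlaps whose labels neither match nor neighbor each other. Label propagation stays off because it loses sequence.

I expect a modest gain at best with an imperfect map, and I'll verify it against the unguided draft.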